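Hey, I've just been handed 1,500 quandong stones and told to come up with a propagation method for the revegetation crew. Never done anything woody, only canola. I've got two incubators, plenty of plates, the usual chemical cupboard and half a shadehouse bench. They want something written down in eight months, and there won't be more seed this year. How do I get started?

Assuming desert quandong (Santalum acuminatum), start by cracking 30 stones in a vice to check for firm, white kernels. My best bet is extracted kernels, given ten minutes in 1% hypochlorite, rinsed and incubated in barely moist vermiculite, dark, at 18 °C.

Spend 400 comparing whole stones, cracked stones, kernels, and kernels soaked overnight in 500 ppm GA3, at 15 and 20 °C, with five plates of ten each. Score weekly, removing rotten seed. Expect kernels to start in three to eight weeks, and whole stones much later.

Alongside, sow 70 per treatment in normally watered shadehouse pots, adding cracked stones plus GA3 as a fifth. Plate rankings may reverse in pots, possibly because watering washes GA3 away, so choose by live seedlings per seed sown there.

Quandong is a root parasite, so get hosts such as Myoporum or Acacia now. Move germinants into deep pots of free-draining, low-phosphorus mix with a host.

At month three, repeat the pot winner on 300 in the shadehouse, keeping the rest dry and cool. Write up in month seven, marking field survival as untested.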